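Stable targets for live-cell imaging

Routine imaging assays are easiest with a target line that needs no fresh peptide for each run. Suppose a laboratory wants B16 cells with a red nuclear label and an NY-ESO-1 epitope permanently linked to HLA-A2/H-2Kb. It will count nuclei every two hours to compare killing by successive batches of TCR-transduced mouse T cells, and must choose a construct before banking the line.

The construct should be a single-chain trimer with the human β2m leader, human β2m, native Y84 and H74L. Familiar designs using mouse β2m with Y84A or a disulfide trap produce no response in this system, even from T cells that efficiently kill peptide-pulsed targets. Every batch could thus appear defective. The reason for the difference is unknown, which is why the successful design is copied intact.

The leader is followed by the epitope, a 15-residue glycine-serine linker lacking cysteine, mature human β2m and a 20-residue glycine-serine linker. Last comes the membrane-anchored heavy chain, with α1 and α2 from HLA-A2 and α3 from H-2Kb to engage mouse CD8. Positions 74 and 84 refer to the mature heavy chain.

Stain for human β2m to confirm surface expression, then test recognition separately against a matched irrelevant-epitope line. Should killing be absent, image the same T cells on trimer cells and on untethered-hybrid B16 pulsed with 10 µM NY-ESO-1 C9A peptide. Use IFN-γ-pretreated targets throughout and two T cells per target. Specific loss of pulsed cells alone implicates the construct. Bank the line once it shows epitope-specific killing.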